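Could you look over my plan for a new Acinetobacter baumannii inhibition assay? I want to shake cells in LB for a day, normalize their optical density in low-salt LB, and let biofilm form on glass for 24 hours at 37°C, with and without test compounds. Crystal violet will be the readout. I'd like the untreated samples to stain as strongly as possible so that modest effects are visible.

Make one change, and keep the starter off the shaker. A. baumannii grown still goes on to form much more biofilm on glass, and normalizing a shaken culture's density will not recover that signal.

Incubate the LB starter without agitation for 24 hours at 37°C. Dilute it directly to OD600 0.05 in low-salt LB, then continue as you intended. Use the same vessel, volume and mixing routine each time. Prepare treated and untreated samples from that same still culture, and measure every compound against its own run's controls.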